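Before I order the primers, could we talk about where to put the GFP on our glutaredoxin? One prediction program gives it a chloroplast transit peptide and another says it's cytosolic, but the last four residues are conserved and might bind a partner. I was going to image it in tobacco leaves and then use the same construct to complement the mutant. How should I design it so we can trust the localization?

I'd put GFP internally, leaving both ends native. An N-terminal tag would mask a transit peptide, while a C-terminal tag could block your conserved tail. Insert monomeric GFP a few residues after the predicted cleavage site and before the glutaredoxin fold, with flexible linkers of about ten residues on each side. Use an ortholog alignment and AlphaFold model to choose the spot.

Order primers for a plain C-terminal fusion and an untagged version too. The former is the standard test of chloroplast import, and the latter shows whether failed rescue is the tag's fault. If the fusions disagree, the first 60 to 80 residues fused to GFP will test targeting directly. Repeating the last four residues after GFP is a fallback if the internal fusion folds poorly.

Keep the native 5′ UTR and any downstream in-frame ATG, since alternative starts could make both predictions right. A UBQ10 promoter is convenient for tobacco, but use the native promoter if one construct must do both jobs.

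Image two to three days after infiltration against chlorophyll fluorescence and a free GFP control, and run an anti-GFP blot because cleaved GFP looks cytosolic. The localization to trust most is the one in a rescued mutant expressing intact fusion at near-native levels.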